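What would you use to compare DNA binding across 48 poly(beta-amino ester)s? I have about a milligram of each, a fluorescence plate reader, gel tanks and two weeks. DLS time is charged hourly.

I'd use ethidium bromide displacement in black 96-well plates, which needs well under a milligram of each polymer.

Make DMSO stocks and dilute into 25 mM sodium acetate, pH 5.2, just before use, since these polymers hydrolyse within hours. Use 0.5 µg DNA per 100 µL well with 1 µg/mL ethidium, and test polymer:DNA weight ratios of 1, 2.5, 5, 10, 30 and 60 in triplicate, matching DMSO throughout. Read after 15 minutes at 520/600 nm, with free DNA, dye-only and polymer-plus-dye controls. Subtract the matching polymer-plus-dye blank at each ratio, since any quenching by the polymer would look like extra displacement.

Rank by the ratio giving 50% displacement, then repeat in buffered saline at pH 7.4, which often separates polymers that tie in acetate.

In week two, check about eight strong, middling and weak binders on gels, and save DLS for one session on your finalists.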